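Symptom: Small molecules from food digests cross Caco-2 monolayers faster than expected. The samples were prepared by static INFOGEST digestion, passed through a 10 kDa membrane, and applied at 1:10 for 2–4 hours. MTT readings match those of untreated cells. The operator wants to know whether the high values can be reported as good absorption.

Likely cause: The monolayers may be alive but leaky. Even without intact enzymes, a 10 kDa filtrate can sharply reduce transepithelial electrical resistance (TEER), which MTT does not measure.

Remedy: Prepare the digests again with a 3 kDa cutoff, including a water digest. Clarify at 4,500 × g for 10 minutes, then ultrafilter at 4,000 × g for 60 minutes, both at 4°C. Filter at 0.22 µm and store at −80°C. Dilute 1:10 in serum-free, phenol red-free DMEM, which generally leaves the barrier intact. Only some foods are tolerated at 1:5.

Verification: Laboratories report mixed results, so check every food at every exposure time against medium-only wells:

Normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before).

Both this value and viability must reach 80% of control. Otherwise, dilute further. A failing water digest implicates the digestive fluids, while failure of the food alone implicates the food. Also assay your analyte before and after ultrafiltration, which can remove larger peptides, bound minerals, and micelle-borne compounds.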